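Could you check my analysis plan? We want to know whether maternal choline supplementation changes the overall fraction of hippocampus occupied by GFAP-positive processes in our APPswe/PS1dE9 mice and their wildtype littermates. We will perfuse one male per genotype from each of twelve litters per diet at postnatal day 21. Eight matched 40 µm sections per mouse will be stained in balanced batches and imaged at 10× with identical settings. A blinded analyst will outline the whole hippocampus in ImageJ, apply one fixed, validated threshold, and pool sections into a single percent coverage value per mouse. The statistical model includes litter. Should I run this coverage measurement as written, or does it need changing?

Thresholded area fraction works best when stained structures stand out from a consistent background, the region can be outlined reproducibly, and the question concerns total coverage. At postnatal day 21, hippocampal astrocytes already express plenty of GFAP and the anatomical boundaries are clear. Astrocytes are still maturing, but collecting every animal at the same age makes that comparable across groups.

The transgene could complicate a fixed threshold in older mice, where intensely stained astrocytes cluster around plaques and a regional average mixes focal and diffuse changes. In this line, plaques emerge months after your endpoint, so that concern does not apply. Balanced batches and a validated threshold handle ordinary staining variation.

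At 10× in 40 µm sections, fine processes blur and overlap, so the result is projected GFAP-positive area. That would matter for branch counts or absolute volume, but it is a suitable basis for comparing overall coverage when thickness and optics are the same. Outlining the whole hippocampus could likewise dilute a change confined to one layer, but the overall fraction is what you set out to measure, and matched sections keep the mixture of subfields comparable.

The remaining issue is replication, because the diet is given to the dam. You have twelve litters per diet, one male of each genotype per litter, and litter in the model, so siblings are not counted as independent dietary replicates. Pooling to one value per mouse also prevents the eight sections from inflating the sample size, while blinding protects the manual outlining.

Run the coverage measurement as written. I am confident that it is a sound test of whether maternal choline changes overall hippocampal GFAP coverage in these three-week-old males.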